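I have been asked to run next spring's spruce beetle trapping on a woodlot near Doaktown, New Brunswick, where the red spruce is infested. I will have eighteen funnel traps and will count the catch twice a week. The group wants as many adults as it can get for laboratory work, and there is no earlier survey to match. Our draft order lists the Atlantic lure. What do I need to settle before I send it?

The lure line needs changing. The name sounds right for the province, but in infested stands here that mix of frontalin, seudenol and terpenes would give me about a quarter, at best, of what MCOL, seudenol and spruce terpenes would. Swapping to the Rocky Mountain product would also leave me well short.

My setup will be as follows.

1. I will load every trap with racemic MCOL and racemic seudenol, each at 2 to 4 mg per day at 25°C.
2. I will add spruce terpenes at 120 to 130 mg per day at 25°C, with no frontalin.
3. I will check species before handing anything over, since around a quarter of the *Dendroctonus* could be eastern larch beetle. Neither bait reliably avoids it.
4. I will warn the group that only about one spruce beetle in four will be female.

Do I lose anything? I should get less than a fifth as many *Thanasimus dubius*, but nobody wants those predators. I also have no old counts against which the bigger catch could be mistaken for a population jump.

Is it sure to work? For funnel traps in infested New Brunswick spruce, red or white, the advantage is established, so yes, I can plan on it, though I cannot promise a particular number. The explanation is less certain. The blend might match what eastern beetles emit, or simply attract more strongly anywhere. I also cannot say that dropping frontalin is part of the gain.

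I would make no such promise for sparse populations, trap trees or another region. If we trap outside the province, I will first run the commercial lure against the pair, with and without frontalin (1.5 mg per day at 20°C). That means identical terpenes, about ten randomized blocks, at least 15 m between traps, and counts of beetles and predators. I would change only for a consistent winner.

For Doaktown, I am rewriting the order for MCOL, seudenol and terpenes.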